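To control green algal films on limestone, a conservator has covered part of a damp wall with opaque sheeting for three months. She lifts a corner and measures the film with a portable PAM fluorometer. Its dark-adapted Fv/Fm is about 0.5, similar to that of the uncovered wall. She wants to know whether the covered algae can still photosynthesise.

Start with what the instrument records. Dark-adapted photosystem II emits fluorescence Fo, which a saturating flash raises to Fm. In Fv/Fm = (Fm − Fo)/Fm, shrinking both signals by the same factor changes nothing, so a small remnant can preserve the ratio. The flash also requires no sustained onward flow of electrons.

Continuous light does require that flow. If electrons cannot move on, reaction centres stay closed, fluorescence F approaches the illuminated maximum Fm′, and Y = (Fm′ − F)/Fm′ approaches zero. Multiplying this yield by irradiance E, with half the light assigned to photosystem II, gives relative transport: rETR = 0.5 × Y × E.

She therefore needs a rapid light curve, such as nine 20-second steps rising to saturation for the uncovered film. A measurable response is fitted to rETR = E/(aE² + bE + c). This peaks at E = √(c/a), so rETRmax = 1/(b + 2√(ac)).

Only measurable transport establishes activity. Her present reading shows just that variable fluorescence persists. A flat curve, checked against a blank and active film, still allows dormancy, which she can test by uncovering the patch and remeasuring for a week or more.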